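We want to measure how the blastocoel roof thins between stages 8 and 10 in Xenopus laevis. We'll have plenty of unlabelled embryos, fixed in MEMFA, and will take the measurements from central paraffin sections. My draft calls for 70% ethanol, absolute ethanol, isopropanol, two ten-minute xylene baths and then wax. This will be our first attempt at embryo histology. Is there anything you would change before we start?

I would try much longer in xylene. Your quick baths respect the standard caution about brittle tissue, but these yolky stages can be expected to cut better after 12–16 hours. That comes from practical experience and the size of the gain is unknown, so measure it on spares.

After isopropanol, send several embryos through your two baths and several through pure xylene overnight. Infiltrate both sets for an hour at 65°C and cut them identically. Count intact sections per embryo with the labels hidden, and take your roof measurements using whichever schedule scores higher.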